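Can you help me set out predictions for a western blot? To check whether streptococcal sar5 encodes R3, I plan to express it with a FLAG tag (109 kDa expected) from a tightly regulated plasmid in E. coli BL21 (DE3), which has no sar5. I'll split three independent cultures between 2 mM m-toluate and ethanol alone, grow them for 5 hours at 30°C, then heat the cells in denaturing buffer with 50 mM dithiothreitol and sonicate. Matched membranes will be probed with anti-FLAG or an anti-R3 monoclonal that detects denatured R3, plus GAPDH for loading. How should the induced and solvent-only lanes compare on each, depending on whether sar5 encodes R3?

Let's follow the protein from the plasmid to the membrane. With tight regulation, we should make it with m-toluate and make little or none with ethanol. It might aggregate or reach the periplasm, but we are denaturing whole cells, so either pool should reach the gel. Reduction and heating shouldn't cost us recognition, since the monoclonal detects denatured R3.

Along the way, E. coli could clip this large foreign protein, giving smaller bands or separating the tag from the epitope. We would need almost complete loss to change the reading, and extra bands are much likelier in protease-deficient BL21 at 30°C.

At detection, could an induced host or vector protein mimic R3? The solvent lane already covers constitutive cross-reaction. An impostor would have to be inducible, run alongside the FLAG band and bind this particular monoclonal, which is an unlikely combination. An induced empty-vector lane would exclude it formally, but it doesn't alter our prediction.

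So on anti-FLAG, we expect a band around 109 kDa in all three induced lanes and little or nothing in the solvent lanes, whichever hypothesis holds. If sar5 encodes R3, anti-R3 should show the same induction-dependent band, possibly with smaller fragments or a ladder. If it doesn't, anti-R3 should show no specific band in either condition despite a clear FLAG signal. GAPDH should be similar throughout. If both antibodies give nothing, we haven't demonstrated expression and can't decide.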